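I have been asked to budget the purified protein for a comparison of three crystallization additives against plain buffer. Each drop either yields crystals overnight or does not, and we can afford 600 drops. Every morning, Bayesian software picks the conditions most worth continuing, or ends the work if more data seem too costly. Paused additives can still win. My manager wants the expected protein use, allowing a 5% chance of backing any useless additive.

My budget depends on a valid design, so that comes first. Dropping by expected loss can exceed 5% familywise error even with all 600 drops and one final rule, probably because paused conditions keep their early flukes.

I'll simulate useless additives with dropping on and the total fixed, lengthening the opening stage batch by batch until error meets 5%. Only then will I tune the stopping threshold, checking power too. Mean drop count, with and without a real benefit, times protein per drop gives my estimates. Budgeting sooner could leave us short.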